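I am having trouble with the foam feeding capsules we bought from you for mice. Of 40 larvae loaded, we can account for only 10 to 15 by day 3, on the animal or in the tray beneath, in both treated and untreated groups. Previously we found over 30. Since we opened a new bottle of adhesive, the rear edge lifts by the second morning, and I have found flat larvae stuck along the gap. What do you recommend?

The new adhesive is the most likely cause. Larvae are probably escaping under the lifted edge, with some caught in glue that hasn't cured. Equal losses in both groups fit that explanation. Set the bottle aside and replace it with a fresh one of the product that worked before, ideally from another lot.

Check its label and expiry against the old one, since similar packaging can hide different formulations. For a quick comparison, glue spare foam to a nitrile glove with the suspect and replacement bottles, leave overnight, and peel. Tackiness or a weak bond with only the suspect bottle would confirm it.

For the next run, I'd do the following:

- Clip the fur very closely beyond the capsule's footprint, wipe with 70% ethanol and let the skin dry, since hair and grease weaken the bond.
- Position the capsule over the shoulders and upper back with the mouse in a natural, slightly hunched posture. The rear edge takes the most strain as the back flexes.
- Apply a thin, continuous layer of adhesive, because thick beads stay wet underneath.
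- Fit capsules the day before loading, then inspect the whole rim under magnification. Add larvae only once it is sealed and no longer tacky.
- House mice singly if your protocol allows, remove anything that snags, and check edges twice daily.

Try this on two or three untreated mice first. Intact edges and more than 30 larvae accounted for on day 3 mean you can resume. If edges still lift, seal the rim with veterinary tissue adhesive and consider an approved collar. If the glue stays on the skin but peels cleanly from the foam, send us the capsule lot number and a photograph so we can check the foam.

I wouldn't use the affected runs to calculate efficacy, because escapes can't be separated from kills. Keep cages over water moats with double-sided tape around the rims, and check the racks for strays.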